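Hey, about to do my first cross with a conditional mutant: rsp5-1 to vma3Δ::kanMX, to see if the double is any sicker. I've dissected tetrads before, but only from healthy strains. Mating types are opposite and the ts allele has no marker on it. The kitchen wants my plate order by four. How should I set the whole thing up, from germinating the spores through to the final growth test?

Germinate at 25°C on YPD buffered to pH 5, since rsp5-1 needs the low temperature and vma3Δ grows best on acidic medium. You'll need plain YPD to score rsp5-1, because it grows at 37°C on these buffered plates. Order about 30 YPD plates with 50 mM potassium succinate and phosphate at pH 5 (six poured level for dissection), ten plain YPD, four YPD with 200 µg/ml G418, four YPD buffered to pH 7.5 with 60 mM CaCl2, and sporulation medium. Leave the G418 plates unbuffered, because acid weakens selection, and avoid sorbitol, which can rescue rsp5-1.

Mate at 25°C, pick zygotes unless you have complementary markers, and sporulate for five to seven days. Meanwhile, test both parents and wild type on plain and pH 5 plates at 25 and 37°C, as rescue may vary with background. Dissect about 24 tetrads, expecting a quarter of the spores to be doubles. Give them a week, as the tiniest colonies may be the ones you want.

Score vma3Δ by G418 resistance and failure on the calcium plates, and rsp5-1 by failure at 37°C on plain YPD. Because vma3Δ alone can struggle at 37°C, use 2:2 segregation to infer doubles, including dead ones, and confirm live ones by sequencing. Freeze them promptly, before suppressors arise.

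Finally, spot fivefold dilutions from OD600 0.5 of wild type, both singles and three independent doubles together on pH 5 plates at 25, 30, 32, 34 and 37°C. Photograph on days two to four, looking for doubles that grow worse than the two single defects combined would predict. At 37°C, expect rsp5-1 alone to grow and the double to grow very poorly.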